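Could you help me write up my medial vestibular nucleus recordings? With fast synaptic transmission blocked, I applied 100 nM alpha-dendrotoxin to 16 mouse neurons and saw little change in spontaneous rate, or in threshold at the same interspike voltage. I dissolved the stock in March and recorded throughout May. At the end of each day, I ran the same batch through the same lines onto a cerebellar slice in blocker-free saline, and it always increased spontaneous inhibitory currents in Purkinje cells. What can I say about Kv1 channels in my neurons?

A hasty report would dismiss these recordings because the stock was two months old, and would throw away a usable answer. Frozen dendrotoxin may lose potency within weeks, so a null result is doubtful when stock is older than about four weeks and untested. Your Purkinje cells, however, responded to the same batch through the same lines on every recording day. That outweighs the age of the stock, so go ahead with the ordinary paired analysis.

For each neuron, subtract control threshold from threshold in toxin, and calculate the percentage change in spontaneous rate. Plot the individual changes. Report each mean with its 95 percent confidence interval, which for 16 cells is the mean plus or minus 2.13 standard errors.

Real effects can be as small as 1.5 to 4 mV in threshold and 15 to 20 percent in rate. If your intervals exclude changes of that size, conclude that toxin-sensitive Kv1 channels contribute little to these features of somatic firing. If they are wider, record more cells.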